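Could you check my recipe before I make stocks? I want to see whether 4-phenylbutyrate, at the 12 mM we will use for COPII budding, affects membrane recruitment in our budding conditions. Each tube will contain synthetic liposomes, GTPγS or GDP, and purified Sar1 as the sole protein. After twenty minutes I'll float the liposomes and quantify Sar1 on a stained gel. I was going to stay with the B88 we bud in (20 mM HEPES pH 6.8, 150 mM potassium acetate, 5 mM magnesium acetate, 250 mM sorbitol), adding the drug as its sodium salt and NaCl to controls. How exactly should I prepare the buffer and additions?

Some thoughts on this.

The first concern is nucleotide loading. Without Sec12, Sar1 must exchange spontaneously, and 5 mM magnesium slows GDP release. That might suggest adding EDTA, but full-length Sar1 can load in the presence of suitable liposomes without an exchange factor. Chelation would also change the conditions under test and could hide an effect on loading. Partial recruitment is sufficient, provided GTPγS gives clearly more than GDP.

Next comes whether the drug changes anything that NaCl fails to match. Phenylbutyrate has a pKa near 4.8, so it is about 99% ionized at pH 6.8, and its sodium salt should barely shift the buffer. Equimolar NaCl matches sodium, ionic strength and approximately osmolarity, while 12 mM chloride is minor beside 160 mM acetate. A monocarboxylate binds magnesium too weakly to deplete it appreciably. The drug may enter the bilayer, but any resulting change in recruitment belongs to the effect being measured.

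Flotation could introduce a difference, however, because drug-free layers would wash out a reversible effect during the spin. Matching the layers is an easy remedy.

B88 is therefore very likely to work unchanged. For 100 mL of 2× stock, combine 4 mL of 1 M HEPES, 2.94 g potassium acetate, 1 mL of 1 M magnesium acetate and 9.11 g sorbitol. Adjust with KOH so that the diluted buffer reads pH 6.8, make up to volume and filter. Prepare 120 mM sodium phenylbutyrate (22.3 mg/mL) and 120 mM NaCl in water.

Each 100 µL reaction takes 50 µL of 2× B88, 10 µL of drug or NaCl and 1 µL of 10 mM GTPγS or GDP, with liposomes, Sar1 and water making up the rest. Reduce the 2× stock to allow for components already in B88. Run all four combinations for twenty minutes at the budding temperature, and keep the corresponding drug or NaCl at 12 mM throughout the flotation layers.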